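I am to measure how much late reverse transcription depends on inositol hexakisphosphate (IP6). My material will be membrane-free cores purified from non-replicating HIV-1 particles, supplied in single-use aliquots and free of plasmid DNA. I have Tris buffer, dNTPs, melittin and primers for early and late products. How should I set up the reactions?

Plasmid carryover would be the usual worry with this PCR, but the material contains none.

I will be withholding one support and reading only the final product, which misleads if a second support can take over. In whole particles, a little melittin can permit late DNA synthesis without IP6, possibly because leftover envelope protects the core. That would require an envelope, and my cores have none. Nor is there a membrane for nucleotides to cross.

So I can leave out melittin and make the ordinary comparison. I will add magnesium chloride and salt to my Tris buffer and incubate equal amounts of cores in it with dNTPs, with and without 40 µM IP6, for 16 hours at 37°C. A tube lacking dNTPs will give the background, and the ratio of late copies will give my answer.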